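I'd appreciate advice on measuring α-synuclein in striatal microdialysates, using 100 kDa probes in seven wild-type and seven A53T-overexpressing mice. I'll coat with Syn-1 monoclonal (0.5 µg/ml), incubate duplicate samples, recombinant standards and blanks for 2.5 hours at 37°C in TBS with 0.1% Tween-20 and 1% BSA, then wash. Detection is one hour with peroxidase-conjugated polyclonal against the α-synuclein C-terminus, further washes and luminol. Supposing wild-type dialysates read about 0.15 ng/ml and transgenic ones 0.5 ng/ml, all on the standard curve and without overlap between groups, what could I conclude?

You could conclude that striatal dialysate from the A53T mice contains more α-synuclein, roughly threefold by this assay, consistent with a higher extracellular concentration.

The sandwich requires two antibodies to recognise the protein, the readings lie on the standard curve, and complete separation of seven mice per group gives a two-sided rank-test p of about 0.0006. The probes recover only a fraction of the surrounding protein, but both groups share that loss. Report 0.15 and 0.5 ng/ml as dialysate concentrations.

Might the assay simply detect the human transgenic protein better than the mouse protein? Syn-1 recognises both, although a C-terminal polyclonal could favour one. That could shift the exact ratio, but the transgenic mice still make their own α-synuclein, so additional signal from human protein still represents additional protein in the dialysate. The increase stands, and you can present it with the individual mouse values and the species of your recombinant standard.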